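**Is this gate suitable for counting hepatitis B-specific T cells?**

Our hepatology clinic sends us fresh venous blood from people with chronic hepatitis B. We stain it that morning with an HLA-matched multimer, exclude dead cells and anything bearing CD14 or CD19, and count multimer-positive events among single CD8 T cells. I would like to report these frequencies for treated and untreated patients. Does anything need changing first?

**Best answer:** Your starting material is venous blood, so the gate is fine. Excluding CD14 becomes a problem in the liver itself, where CD8 T cells, including hepatitis B-specific ones, appear to collect it from myeloid cells and get discarded with them. Hardly any do so in circulation.

Go ahead with your comparison and label the results as circulating frequencies. Should the clinic ever send liver tissue, stain CD14 separately and see how many CD8 cells carry it, because findings on that vary from lab to lab.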